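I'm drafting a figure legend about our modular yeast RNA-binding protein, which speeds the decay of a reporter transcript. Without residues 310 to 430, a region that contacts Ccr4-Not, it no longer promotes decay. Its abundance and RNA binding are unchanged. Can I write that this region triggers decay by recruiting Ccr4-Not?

For now, write only that the mutant fails to promote decay. Your cut could have disabled an intact element nearby while sparing RNA binding. Scan the region and both flanks with back-to-back deletions of 10 to 25 residues, and test RNA-tethered fragments lacking the region. If only a flank is needed, and it works alone, credit that flank. Fill any inactivating gap with scrambled or unrelated sequence of matching length, assaying each function separately. Restored function suggests a spacer. Afterward, test Ccr4-Not with several small mutations that break its binding.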